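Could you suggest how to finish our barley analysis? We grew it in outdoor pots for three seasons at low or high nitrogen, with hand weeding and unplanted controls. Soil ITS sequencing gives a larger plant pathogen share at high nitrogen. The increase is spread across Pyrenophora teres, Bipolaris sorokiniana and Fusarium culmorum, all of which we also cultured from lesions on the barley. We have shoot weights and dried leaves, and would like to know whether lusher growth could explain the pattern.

A pathogen share is built by pooling fungi that attack any plant. It misleads when one taxon living on a bystander such as moss drives the change, which weeding and unplanted controls cannot exclude. That would call for checking hosts and refitting without it.

Your responding fungi are established barley pathogens, recovered from your own plants, so the ordinary reading stands. Model their share against nitrogen, with pots as replicates, and report the effect with its confidence interval. Then test associations with shoot weight and leaf nitrogen, treating these as leads on mechanism.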